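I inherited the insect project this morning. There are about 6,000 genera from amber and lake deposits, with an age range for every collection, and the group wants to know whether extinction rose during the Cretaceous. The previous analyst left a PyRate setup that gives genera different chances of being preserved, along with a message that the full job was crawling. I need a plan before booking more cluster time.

At this size I need Gibbs sampling for the origination and extinction times. My first instinct is to change only the sampler and leave -mG on, since beetles and moths hardly fossilise alike.

But Gamma heterogeneity under Gibbs sampling can give convincing traces from chains that haven't converged. I could get ten steady runs with quite different preservation rates, or a sudden jump late in a run. Poor mixing is the likely reason. The evidence comes from some big marine compilations, so I can't say whether insects will suffer, or adjust the answer afterwards. Taking out -mG is my main decision. Without it, Gibbs should give practically what Metropolis-Hastings would.

I'll keep the Jurassic and Palaeogene records to soften edge effects, then build ten replicates, giving everything in a collection the same random age. I'll let -PPmodeltest pick the preservation model, with any shifts at stage boundaries. I still want -pP 1.5 0, which estimates the rate of a gamma prior and doesn't introduce differences among genera.

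Each replicate gets 10 million iterations to begin with, minus 10% burn-in, and more until no effective sample size is 200 or below.

Then comes the plot I mustn't skip, with all ten preservation curves on the same axes. If some bins disagree badly, I'll start independent chains from one set of ages. Dates can't explain any disagreement that survives that. Merging first would simply make a computational failure look like uncertain dating.

I'll also put a small order through both samplers and look for one-to-one agreement in rates and times.

Gibbs sampling could smear out an extinction pulse, so I'll collect each replicate's mean times with -ginput and give LiteRate 200 million iterations initially. Once those runs converge, I'll remove burn-in and merge them.

My write-up must admit that genera share preservation rates. With amber involved, that could matter, so I'll try -mG on smaller groups under Metropolis-Hastings.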